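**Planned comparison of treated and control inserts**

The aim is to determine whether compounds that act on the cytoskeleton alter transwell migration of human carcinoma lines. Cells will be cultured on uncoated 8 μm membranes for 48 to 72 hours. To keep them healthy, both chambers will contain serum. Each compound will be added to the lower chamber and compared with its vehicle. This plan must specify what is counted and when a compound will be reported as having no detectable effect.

Serum is present above as well as below the membrane for two to three days. Under these conditions, human carcinoma cells cross and drop into the lower well. Treatments that weaken cytoskeletal anchoring increase this loss, and the underside count can remain unchanged as they do so. Each well will therefore supply two outcomes.

The first is the conventional stained underside count. For the second, the lower plate will be retained and emptied of medium, and its floor fixed with 70% ethanol and washed twice with PBS. Eight random fields will be counted at 100× and averaged. Floating cells are not included in this measure.

Each outcome will be compared between compound and vehicle across three independent experiments, with the experiment as the unit of replication. An increase on the floor will be described as more cells recovered there, since crossing, survival and growth may contribute alongside detachment.

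A floor increase with a flat underside will be reported as a treatment effect. We will report no detectable effect only when neither outcome changes.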